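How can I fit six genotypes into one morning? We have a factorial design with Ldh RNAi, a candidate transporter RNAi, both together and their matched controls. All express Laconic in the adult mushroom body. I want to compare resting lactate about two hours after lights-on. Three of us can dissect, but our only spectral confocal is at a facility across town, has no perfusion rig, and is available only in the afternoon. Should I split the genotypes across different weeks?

**Best answer:** Keep them together, fix the brains at collection time, and take slides to the facility. People assume that fixation ruins a metabolite sensor because lactate washes out and the protein is crosslinked. However, relative resting differences remain detectable after brief cold fixation, possibly because the sensor's conformation is preserved. Afternoon live imaging would sample the wrong circadian time, and splitting by week would confound genotype with batch.

1. Give each dissector a share of every genotype. Dissect in PBS with a short, equal delay before fixation.
2. Fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes, using one duration for everyone.
3. Rinse, mount in a single medium, and transport the slides cold and dark.
4. Image the sensor's own fluorescence. Excite near 458 nm, collect donor and acceptor emission, and remove background by linear unmixing.
5. Calculate R = YFP/CFP (acceptor over donor) for each lobe, using one value per brain in each comparison. Binding lowers FRET, so higher R means less lactate.

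Before the big collection, bathe fresh brains in 40 mM lactate or PBS alone and put them through the same processing and journey. Lactate should lower R. Use that shift and the scatter between brains to plan your numbers. Without a shift, you cannot interpret a negative result.

Your Ldh RNAi group provides a benchmark. Expect higher R in the γ lobes, where Ldh is enriched and appears to maintain resting lactate, and no change in the α lobes. Separate Pyronic flies should show lower γ-lobe R, meaning more pyruvate. Opposite shifts from the same fluorophores argue against a shared artifact.

The evidence is thin and confined to adult mushroom bodies, so run those controls. Report the direction of differences, since this procedure gives neither concentrations nor flux.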